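Reading the bottle in a hurry, I'd have taken arginine-rich calf thymus histone for histone H3, as is traditional. But the label only describes amino acid content, and related histones purify together. The powder can be mostly H4 and H2 variants, so weighing it overstates the H3 dose.

My other reading concerned ATP binding. A protein purified from bacteria can still hold ATP after urea treatment and dialysis, probably from its host. Mass spectrometry counts that along with any ATP that I add, and a protein-free blank misses it. Both times, a sum gets named after just one of its contributors.

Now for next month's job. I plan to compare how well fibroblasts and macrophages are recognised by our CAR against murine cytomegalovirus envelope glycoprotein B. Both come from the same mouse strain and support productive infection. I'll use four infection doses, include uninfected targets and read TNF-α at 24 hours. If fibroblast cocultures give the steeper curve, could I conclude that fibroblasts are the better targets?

My TNF-α is another sum with a hopeful label, and anything else that drives it will be booked as cell recognition. The cell-bound antigen is my H3, and the antigen on released particles is the rest of the powder. Uninfected targets fail as the protein-free blank does, because they omit the unwanted contributor too. Fibroblasts might win merely by releasing more virus.

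So no. Cell-free virions can trigger a glycoprotein B CAR directly, and dose dependence doesn't establish cell recognition. I'll expose 50,000 T cells to purified virions alone, at zero and 0.5–8 infectious units per cell for 24 hours, with irrelevant-CAR and non-transduced controls. I'll also match virion-only wells to each supernatant's genome count by qPCR. Unlike the ATP background, this can't simply be subtracted, since the stimuli may not add. I'll compare the two targets by unpermeabilised surface staining and specific lysis.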